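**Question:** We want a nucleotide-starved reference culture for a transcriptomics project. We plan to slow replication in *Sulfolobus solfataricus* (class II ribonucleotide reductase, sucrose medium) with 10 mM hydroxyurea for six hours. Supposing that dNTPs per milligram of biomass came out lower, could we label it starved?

**Best answer:** You would be inferring supply from an amount per mass. Any such figure also depends on how quickly the substance is used, and on how much of the mass still contains it.

Your treatment kills many cells, which lose nucleotides but keep contributing milligrams. You could end up labelling a damage response as starvation.

So no. Hydroxyurea should spare this reductase, and dNTPs can actually accumulate, probably through reduced use. Against total NTPs, expect dATP, dGTP and dTTP to double or triple, and dCTP to drop by up to half. Findings vary among labs, so verify this.

Include a milder dose, count intact cells, and measure all four dNTPs and NTPs. Divide by summed NTPs only if they follow the intact count, since rising NTPs also imitate depletion. Otherwise work per intact cell. Suspect starvation only if several dNTPs still fall markedly.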